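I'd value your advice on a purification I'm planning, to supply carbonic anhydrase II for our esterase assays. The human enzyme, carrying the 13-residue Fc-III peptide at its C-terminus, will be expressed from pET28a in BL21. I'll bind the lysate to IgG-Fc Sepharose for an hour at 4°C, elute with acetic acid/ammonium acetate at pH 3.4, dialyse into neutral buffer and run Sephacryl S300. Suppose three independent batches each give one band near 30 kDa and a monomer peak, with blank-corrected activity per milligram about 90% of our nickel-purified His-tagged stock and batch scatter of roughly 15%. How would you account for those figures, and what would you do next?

My first thought is the elution. Acid release from IgG resins suits proteins that tolerate low pH or refold readily, whereas carbonic anhydrase II depends on a zinc held by three histidines. At pH 3.4 it can partly unfold and lose that metal, and inactive apoenzyme would still give one band and a monomer peak. But the activity limits how much lasting damage there could be. Assuming the reference stock is healthy, 90% means most molecules either survived or refolded with zinc bound. Residual acetate can inhibit, but dialysis and gel filtration should remove it.

Could the peptide disturb folding or block the active site? The C-terminus lies away from the catalytic cleft, and the tag adds only about 1.5 kDa, much like a His tag with its linker. Serious interference should cost far more activity than this, so I see no reason to invoke it.

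With 15% scatter across three batches, the standard error is roughly nine percentage points. I would therefore read these figures as clean, monomeric enzyme with activity indistinguishable from the His-tagged stock. A modest loss remains possible, but the 10% gap needs no special explanation.

I would go ahead and use it, collecting future eluates into neutralising buffer to keep acid exposure short. I would also confirm once that acetazolamide abolishes the blank-corrected esterase activity, and normalise each batch against the reference. If exact active concentration matters, a tight-binding sulfonamide titration will provide it.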